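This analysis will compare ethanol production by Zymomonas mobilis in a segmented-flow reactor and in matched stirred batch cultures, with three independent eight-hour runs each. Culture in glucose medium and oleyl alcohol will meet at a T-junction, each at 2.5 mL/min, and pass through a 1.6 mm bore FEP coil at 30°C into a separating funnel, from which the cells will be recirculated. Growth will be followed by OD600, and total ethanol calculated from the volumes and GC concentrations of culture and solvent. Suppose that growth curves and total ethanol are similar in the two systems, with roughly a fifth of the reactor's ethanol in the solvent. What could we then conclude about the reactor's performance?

The ethanol balance depends on recovering two distinct phases, so we have considered whether ethanol could make the solvent and culture dissolve in each other. Oleyl alcohol is an eighteen-carbon alcohol that is practically insoluble in water and takes up only a little water itself. Appreciable mixing would require ethanol at tens of percent, whereas even complete fermentation of 100 g/L glucose gives only about 5% by weight. The phases will therefore remain distinct, and measuring the volume and concentration of each accounts for any slight change in volume.

The solvent's share is also physically reasonable. Ethanol prefers water, with a solvent-to-water partition coefficient of roughly 0.2 to 0.3. For equal phase volumes, one fifth in the solvent corresponds to a concentration ratio of 0.25, consistent with extraction close to equilibrium.

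Similar growth curves would indicate that solvent contact, segmentation and recirculation impose no obvious penalty on the cells. Similar total ethanol would indicate that fermentation is preserved, and that removing this much product gives no detectable boost under these conditions. Three runs per system can reveal a substantial difference, though small ones could be missed.

We would conclude that, over eight hours, the segmented-flow reactor supports growth and ethanol production comparable to stirred batch culture while extracting about 20% of the product as it forms. It would be a working combination of fermentation and extraction, at about the same productivity as batch.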